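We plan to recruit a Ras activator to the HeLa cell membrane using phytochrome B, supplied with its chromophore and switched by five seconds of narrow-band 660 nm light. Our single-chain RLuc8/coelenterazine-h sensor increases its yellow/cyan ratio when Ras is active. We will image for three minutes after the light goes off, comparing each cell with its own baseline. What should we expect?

Uneven sensor expression is the usual concern, but each cell is its own reference. More interesting is that the stimulus also strikes the signal source, much as a voltage applied to a liquid crystal both turns its molecules and distorts the focus used to watch them.

With CRY2 experiments this matters: light near 440 nm dims RLuc8/coelenterazine-h for up to two minutes and inflates the ratio, possibly by exciting the substrate, so a brief 490 nm pulse is preferred. But light must be absorbed to do photochemistry, and your substrate, luciferase and yellow acceptor have essentially no absorption at 660 nm.

Expect the ratio to rise if recruitment activates Ras. Keep your five-second stimulus, and read that rise as signaling in the ordinary way.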